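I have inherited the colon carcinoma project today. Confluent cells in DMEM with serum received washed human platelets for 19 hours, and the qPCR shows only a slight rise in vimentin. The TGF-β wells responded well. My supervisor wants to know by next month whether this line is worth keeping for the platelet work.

Most people would add more platelets first. But those would meet the same 1.8 mM calcium, which probably lets them activate before reaching the cells. I will instead add EGTA immediately before the platelets, trying 0, 1, 1.5, 2, 2.5 and 3.5 mM. Roughly matching the calcium can strengthen induction, while exceeding 3 mM may erase it. The evidence is thin, so each dose also gets buffer and TGF-β wells. I will judge the line at the dose giving the most platelet-induced vimentin without altering those controls or attachment.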